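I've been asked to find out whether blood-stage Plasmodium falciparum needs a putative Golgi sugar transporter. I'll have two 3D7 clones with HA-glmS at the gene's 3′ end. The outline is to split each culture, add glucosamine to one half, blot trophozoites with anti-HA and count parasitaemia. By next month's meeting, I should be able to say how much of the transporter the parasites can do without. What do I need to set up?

I need untagged 3D7 as well, because "do without" means relative to normal, and my untreated clones may not be normal. At pfut, this cassette more than doubles expression, so losing two thirds of the protein leaves about three quarters of the parental amount. How often other genes shift is unsettled, and anti-HA can't tell me about mine, since the parent gives no band.

I'll grow 3D7 and both clones with and without 5 mM glucosamine, and collect matched stages at about 120 hours. I'll probe with an antibody to the transporter itself and normalise to tubulin. Failing that, I'll use efficiency-corrected RT-qPCR in the coding region, remembering that RNA only stands in for protein.

For the meeting, I want untreated clone over untreated parent, treated clone over untreated clone, and above all their product, the share of normal protein left. I'll count every culture for three cycles, checking that glucosamine leaves 3D7 alone.

If the treated clones sit near the parental level, I'll propose stronger depletion or conditional deletion before calling the transporter dispensable.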